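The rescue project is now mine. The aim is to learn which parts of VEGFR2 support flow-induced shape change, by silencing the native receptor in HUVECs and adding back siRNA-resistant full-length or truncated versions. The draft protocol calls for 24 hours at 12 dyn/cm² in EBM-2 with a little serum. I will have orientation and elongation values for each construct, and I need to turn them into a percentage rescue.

I can only measure rescue if there is a defect to repair. My score would be 100 × (construct − knockdown) / (control − knockdown). In EBM-2, HUVECs still align and elongate after VEGFR2 silencing, so that denominator would be close to zero. Even a useless truncation could look as good as the full receptor.

In M199 the knockdown suppresses both responses, so that is where this assay belongs. I don't need the complete recipe with 20% serum, growth supplement and heparin. The base with 2% fetal bovine serum and 1% penicillin/streptomycin will do.

Before using any constructs, I'll shear donor-matched control and silenced cells in both media, with serum and flow held equal, switching four hours beforehand. I'll confirm depletion and unbroken monolayers in each, and measure how large a gap I have to work with.

Since the reason for the medium difference is unknown, a successful rescue won't prove that a domain senses flow directly. I'll score the constructs in M199 and state that the defect they repair is medium-dependent.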